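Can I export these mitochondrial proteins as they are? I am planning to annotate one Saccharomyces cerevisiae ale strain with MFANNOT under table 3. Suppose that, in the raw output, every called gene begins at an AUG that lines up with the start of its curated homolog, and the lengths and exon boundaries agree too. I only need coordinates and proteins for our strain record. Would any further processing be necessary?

No, in that case you can use the output directly.

The thing to watch for with MFANNOT and budding yeasts is that table 3 sometimes yields genes beginning at AUA, with the 5′ end lying before or after the conserved start. When that appears, you compare against a table 4 run. If the second run brings back the conserved AUGs, the first remedy to try is to keep its boundaries and translate them separately in the organism's own code.

In the case you describe, though, each gene already opens with AUG at the position its curated homolog supports. That agreement is exactly what a second run would be trying to achieve, so it has no misplaced start to repair. Your matching lengths and exon boundaries also deal with the other usual worries, namely truncations and long extensions.

Table 3 is the correct code for Saccharomyces mitochondria, giving threonine at CUN and methionine at internal AUA codons. Export the table 3 coordinates and proteins, and put them in your strain record.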